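A chemist would naturally assume that joining two pure amino esters gives one product. Yet linking them through a sulfamide by long heating with base can give a mixture of stereoisomers with identical masses, probably because the base also removes protons at the stereocentres.

A biochemist likewise expects maleimide dye to attach only to cysteine. Left overnight with a protein whose cysteine is blocked, it attaches to amines, and the mislabeled probe can still respond in binding assays. Both preparations do more than their assigned job.

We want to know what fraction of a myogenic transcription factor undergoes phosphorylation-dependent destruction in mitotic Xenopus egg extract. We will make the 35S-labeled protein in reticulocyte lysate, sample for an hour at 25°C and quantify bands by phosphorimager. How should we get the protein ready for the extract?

Here too, a reactive mixture is trusted to do one thing, and may alter its product unnoticed.

- The coupling or labeling reaction corresponds to translation.
- Side reactions of base or dye correspond to lysate kinase activity.
- The wrong isomer or probe corresponds to already phosphorylated substrate.

The consequence has to be learned separately. In one muscle factor, moderate phosphorylation triggers destruction, whereas heavy phosphorylation protects. Phosphates from the lysate hasten that escape, so our degradable fraction could read low.

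Unlike scrambled stereocentres, this change is easily reversed. Split the translation, and treat one portion with alkaline phosphatase on agarose beads for 30 minutes at 37°C. Pass both through desalting spin columns, which also remove the beads. Add 2 µL of each to 18 µL of the same extract, and compare final levels, summing all bands.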